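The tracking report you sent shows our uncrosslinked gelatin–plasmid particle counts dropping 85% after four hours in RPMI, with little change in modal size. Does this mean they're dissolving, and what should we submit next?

Probably, yes. Uncrosslinked gelatin complexes tend to come apart in physiological salt, especially at 37 °C. The mode can stay put because tracking only sizes the survivors that are bright enough to see. Counts alone don't prove it, though, since sticking to the tube or settling as aggregates can look the same.

Please submit one fresh batch divided between your preparation buffer and RPMI, for readings at zero and four hours at 37 °C, ideally in triplicate. Add an RPMI set in low-binding tubes and a medium blank, including serum if you use it. Send stock and medium separately so the incubation can be timed, and request readings before and after gentle inversion.

If inversion restores counts or brings up large objects, they are aggregating, so try a lower concentration. If low-binding tubes rescue them, switch plastics. If neither helps and they persist in buffer, salt-driven dissociation is likeliest, while loss in both liquids points to temperature. Run the same samples on agarose beside naked plasmid, as increasing free DNA would confirm that they are coming apart. Use serum-free samples for that gel, because nucleases can hide release.

To test a fix in the same submission, include a portion given four cycles of 30 minutes at 55 °C and 5 minutes on ice. This is thought to gel type A gelatin complexes made in water, though it may only reduce your loss. Assemble at 37 °C before cycling, since hot mixing gives large, uneven particles. If you have spare material, add a fallback batch crosslinked overnight with about 0.05% genipin and then dialysed. With either, check that it still transfects.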